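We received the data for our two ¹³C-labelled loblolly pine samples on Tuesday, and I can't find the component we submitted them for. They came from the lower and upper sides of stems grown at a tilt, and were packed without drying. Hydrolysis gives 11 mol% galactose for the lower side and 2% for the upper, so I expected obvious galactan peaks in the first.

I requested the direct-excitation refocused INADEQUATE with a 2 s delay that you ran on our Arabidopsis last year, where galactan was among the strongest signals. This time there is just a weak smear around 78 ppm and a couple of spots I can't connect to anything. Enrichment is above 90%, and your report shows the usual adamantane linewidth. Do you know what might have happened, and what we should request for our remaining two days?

Your galactan is probably too rigid and disordered for that experiment. The lower side is compression wood, whose heavily lignified walls are water-poor even undried. Direct excitation with a 2 s delay favours mobile chains, like Arabidopsis pectic galactan, while rigid ones are partly saturated and decay during the echoes. Broad lines overlapping cellulose will probably limit CP-INADEQUATE too.

First request 1D CP and direct spectra (2 s and about 30 s delays) of both samples. Extra, broad CP intensity near 78 ppm in the lower side would support this.

Then spend about 16 hours per sample on identical CP-PDSD spectra, keeping the wood wet. Use 30 ms mixing, so cross peaks stay mostly within one residue. Scale both to cellulose C4 at 89 ppm, and subtract upper-side from lower-side slices at galactose C4: 78.5 ppm for 4-linked residues, 69.5 ppm for terminal ones. Look for a full galactose pattern in each, trusting only peaks that survive small scaling changes. Use this for assignment only, since the upper side also contains some galactan.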